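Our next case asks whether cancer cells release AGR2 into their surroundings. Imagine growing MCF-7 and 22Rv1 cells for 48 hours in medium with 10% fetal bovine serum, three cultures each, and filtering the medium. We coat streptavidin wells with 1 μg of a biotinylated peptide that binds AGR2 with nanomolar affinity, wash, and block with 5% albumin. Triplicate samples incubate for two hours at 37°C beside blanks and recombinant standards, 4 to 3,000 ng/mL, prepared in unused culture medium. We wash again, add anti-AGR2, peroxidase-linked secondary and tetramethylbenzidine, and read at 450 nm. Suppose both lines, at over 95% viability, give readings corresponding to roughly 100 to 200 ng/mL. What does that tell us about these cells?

If this result were misleading despite good blanks and standards, the cause would have to be something those controls do not share with the samples. Serum is an obvious suspect, since it could hinder capture or add background. However, the standards are prepared in the same culture medium, so these effects, including any bovine AGR2, are already built into the calibration. Serum might raise the detection limit, but it would have to obscure readings some 25 to 50 times the lowest standard, and that would be evident in the curve. Free biotin in the medium should also matter little, because the peptide is bound to streptavidin beforehand.

The controls cannot see what the cells add over 48 hours. A related protein such as AGR3 could mimic AGR2, but it would have to be abundant and be recognised by both the peptide and the antibody. That is unlikely to explain the signal from both lines. Cell-derived proteases or binding partners would more probably reduce recovery than create a false positive.

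The other unseen source is leakage, because filtration removes cells but leaves their spilled contents. As a rough estimate, half a million cells per millilitre at 200 pg of protein each, with AGR2 making up 0.1 to 1% of it, would release 5 to 50 ng/mL if fully 5% lysed. Leakage could therefore contribute, but explaining the whole signal would require very high expression together with dense cultures or death missed by the viability count.

The result supports the conclusion that both MCF-7 and 22Rv1 cells release AGR2, accumulating roughly 100 to 200 ng/mL under these conditions, most probably largely from living cells. It does not identify the export route, and comparing release rates between the lines would require cell counts. A specific claim of active secretion would be strengthened by comparing the released fraction of AGR2 with that of lactate dehydrogenase.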